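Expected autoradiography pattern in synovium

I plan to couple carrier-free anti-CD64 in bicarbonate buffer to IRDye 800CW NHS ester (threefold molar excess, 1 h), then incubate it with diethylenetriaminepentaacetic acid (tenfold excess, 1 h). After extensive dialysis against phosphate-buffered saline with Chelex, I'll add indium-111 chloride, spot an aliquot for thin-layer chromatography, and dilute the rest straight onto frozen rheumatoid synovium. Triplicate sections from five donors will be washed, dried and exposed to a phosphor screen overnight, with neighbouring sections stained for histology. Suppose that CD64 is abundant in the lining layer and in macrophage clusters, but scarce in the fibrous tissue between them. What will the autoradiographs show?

I want the screen to report antibody, but it only reports indium, so I need to trace what joins them. The dye has an NHS ester and will couple to lysines. Diethylenetriaminepentaacetic acid (DTPA), as written, has no activated group, so an hour with the antibody will form no covalent link. Extensive dialysis will then remove it, leaving fluorescent antibody with essentially no chelator.

When I add indium chloride in neutral phosphate buffer, I expect poorly soluble phosphate and hydroxide species, plus some loosely protein-bound metal. With no purification, all of that reaches the sections. Could incidental binding to the antibody preserve the pattern? It would have to carry much of the retained activity and survive washing, which is unlikely without a chelator.

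I also can't assume that my comparisons would reveal the failure. Colloidal indium can stay at the chromatography origin just as labelled antibody does, mimicking good incorporation. Nor would background necessarily cancel between regions, since cellular lining and fibrous tissue may retain metal differently, giving a misleading resemblance to the histology.

I therefore expect diffuse or patchy nonspecific activity, or little signal after thorough washing, rather than a CD64 map, although the 800 nm fluorescence may still show the lining and macrophage clusters. I would use a bifunctional chelator such as p-SCN-Bn-DTPA, label in metal-free acetate or MES at about pH 5.5, challenge with EDTA and purify by size exclusion. Then I would confirm that excess unlabelled antibody blocks the signal on neighbouring sections.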